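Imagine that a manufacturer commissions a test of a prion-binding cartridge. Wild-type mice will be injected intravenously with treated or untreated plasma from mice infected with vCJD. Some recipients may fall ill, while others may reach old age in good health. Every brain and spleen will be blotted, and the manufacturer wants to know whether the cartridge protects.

Combine the blots with neurological observation, cord immunohistochemistry and blinded brain and cord histology before calling any mouse negative.

Question 1. Why are the blots insufficient?

Following intravenous vCJD blood products, fewer than half of sick recipients overall give a band. Some of the remainder have abnormal PrP only in the cord, and others have none detectable. Tissue from blot-negative sick mice can nevertheless transmit disease.

Question 2. Which animals and tissues should be examined?

Examine all recipients, since even healthy-looking old mice may have spinal deposits, although the infectivity of such animals is unknown. Take brain with brainstem, spleen, and cervical, thoracic and lumbar cord with roots. Compare them with equally old mice given uninfected mouse plasma.

Question 3. How would you score a treated-arm mouse with weak legs and vacuolation but no abnormal PrP?

If controls lack these changes, score it as suspected, exclude other causes and consider it for bioassay. Such disease is not established after filtration, so it needs investigating. Give the manufacturer rates with and without suspected, spinal-only and symptom-free cases.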